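To read a sugar chain, chemists offer it enzymes that each clip off a particular end unit. No clipping is taken to mean no such unit. Yet zebrafish eggs have chains tipped with two linked galactoses, which a standard galactose-clipping enzyme leaves alone, and the tally comes up short.

To count microglia, the brain's immune cells, biologists often use a stain called IB4. In mixed rat cultures it marks round cells brightly, while branched ones fade into the background. In each case, one variety of the target slips past a trusted test.

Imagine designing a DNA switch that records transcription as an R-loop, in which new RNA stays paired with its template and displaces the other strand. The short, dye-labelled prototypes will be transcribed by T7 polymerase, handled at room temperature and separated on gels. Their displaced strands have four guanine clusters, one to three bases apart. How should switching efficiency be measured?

These products also come in varieties, so a selective test could omit some. The customary one counts whatever is destroyed by RNase H, an enzyme that cuts RNA paired with DNA. But guanine clusters can fold into a stack called a G-quadruplex. Like the double galactose or branched cell, R-loops bearing one can partly escape notice, especially with close spacing and gentle digestion. A good switch could be rejected. Laboratories report differing results, so timed digestions at 25 and 37 °C are needed to check.

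Efficiency is better measured without digestion, as the two R-loop bands' share of all DNA in the lane. To identify them, replace the RNA building block GTP with analogues, each supplemented with GMP. ITP should eliminate both bands, and 7-deaza-GTP only the slower. Both should also trail well behind untranscribed DNA folded into the quadruplex alone.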